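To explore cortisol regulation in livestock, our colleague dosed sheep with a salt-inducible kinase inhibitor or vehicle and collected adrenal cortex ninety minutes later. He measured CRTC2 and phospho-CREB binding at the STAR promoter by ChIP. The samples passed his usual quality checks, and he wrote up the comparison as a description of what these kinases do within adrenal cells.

His interpretation assumes that ACTH stayed put. Inhibiting a downstream step can raise the upstream hormone enough to mimic injecting it. In mice, YKL-05-099 can increase parathyroid hormone and kidney enhancer phospho-CREB, while SK-124 can recruit CRTC2 and increase neither. Evidence across laboratories is mixed, so he must check his sheep.

He should measure ACTH and cortisol from 30 minutes to 24 hours, including harvest, and compare a structurally unrelated inhibitor that engages the target without raising ACTH. Shared effects are probably on-target. Effects limited to injected ACTH and an ACTH-raising drug are probably indirect.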